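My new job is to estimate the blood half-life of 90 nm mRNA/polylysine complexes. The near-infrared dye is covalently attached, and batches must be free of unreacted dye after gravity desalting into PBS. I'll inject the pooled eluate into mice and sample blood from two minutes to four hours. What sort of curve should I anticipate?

Leftover dye could fake a fast early phase, but the batch requirement disposes of that. I'm less sure about treating purification as harmless to an object made by charge pairing. With repulsion screened and abundant surface to touch, such objects may come out larger than they went in.

If my column and PBS have that effect, the biggest material could be caught quickly in the lungs. I'd see low early blood levels or a steep initial fall, and underestimate how well 90 nm particles circulate.

I know siRNA/polycation particles can form micron aggregates on a PD-10 in PBS, probably by this route, and that filtering removes them at a cost of around 20%. My mRNA complexes may differ. I'll size a practice batch on both sides of the column, then after a sterile 0.22 µm PVDF filter, checking recovery and mRNA retention too. Given a single population with polydispersity below about 0.3, I'll filter every pool and work out doses from what comes through.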